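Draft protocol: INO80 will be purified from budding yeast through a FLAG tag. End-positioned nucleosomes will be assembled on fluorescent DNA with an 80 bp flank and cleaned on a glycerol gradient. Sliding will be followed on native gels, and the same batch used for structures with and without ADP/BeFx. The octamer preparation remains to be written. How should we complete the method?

Comments: The blank section specifies the enzyme's binding partner, and such blanks tend to be filled with whatever the field normally uses. A conserved protein from another lineage may assemble perfectly, yet differ at surfaces that influence catalysis. Ordinary quality checks won't reveal this.

The default here would be Xenopus histones. Yeast INO80 slides those nucleosomes about 45-fold more slowly at 10°C, probably because it lingers in a ground state, and they mask its conformational response to the analog. You would underestimate the rate and miss the rearrangement. Specify the histone species to suit the enzyme, as follows.

1. Purify yeast H2A, H2B and H3, and refold them with Xenopus H4, whose effect on rate is at most twofold.
2. Assemble these and a small all-Xenopus batch on identical DNA.
3. Compare sliding at 10°C, using 40 nM enzyme, 10 nM nucleosomes and 1 mM ATP, and fit each time course to a single exponential.
4. Once the faster sliding is confirmed, collect both structures on the nucleosomes containing yeast histones.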